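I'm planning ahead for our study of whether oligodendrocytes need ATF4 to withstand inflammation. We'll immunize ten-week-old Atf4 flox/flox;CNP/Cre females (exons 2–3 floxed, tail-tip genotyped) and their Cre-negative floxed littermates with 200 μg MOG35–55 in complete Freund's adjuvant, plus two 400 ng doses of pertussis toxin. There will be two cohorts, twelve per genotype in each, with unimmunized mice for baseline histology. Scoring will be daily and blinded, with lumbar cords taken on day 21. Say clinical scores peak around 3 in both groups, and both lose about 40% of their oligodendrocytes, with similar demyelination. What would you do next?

Let's follow an oligodendrocyte through this experiment. If it carries Cre, it should lose Atf4 as it develops, weeks before immunization. At roughly days 10–14, immune cells arrive and expose it to cytokines and oxidants. It phosphorylates eIF2α, slows translation and, if the gene is intact, makes ATF4 within hours. It then survives or dies, and we count the outcome on day 21.

Our first question is whether that cell really lost the gene. Tail genotyping establishes the inherited alleles, but not deletion in spinal oligodendrocytes. To hide a strong requirement, though, a large share would have to escape recombination. CNP/Cre is an efficient driver with weeks to act, and removing exons 2–3 removes the coding sequence, so that is unlikely.

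Next, could we have missed the relevant moment? ATF4 is short-lived, so weak staining on day 21 would tell us little about its earlier activity. Cell loss and demyelination accumulate, however. New oligodendrocytes could conceal extra deaths, but they would have to replace both cells and myelin within about a week, while the clinical curves also stayed matched. That is a lot to ask. Nor are we at a ceiling, since 60% of the cells remain and scores could rise.

We should therefore take the result as a probable true negative, and finish by documenting the deletion. We can use spare lumbar sections for an in situ probe within the deleted exons, paired with a mature oligodendrocyte marker, including the unimmunized mice. ATF4 and CC1 co-staining in a few mice taken near onset would also show whether controls induce the protein and mutants lack it. If deletion is confirmed, we report that oligodendrocyte ATF4 is dispensable for survival and myelin preservation in acute EAE, without running a third cohort. Any further work should turn to other protective effects of eIF2α phosphorylation, such as reduced translation itself.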